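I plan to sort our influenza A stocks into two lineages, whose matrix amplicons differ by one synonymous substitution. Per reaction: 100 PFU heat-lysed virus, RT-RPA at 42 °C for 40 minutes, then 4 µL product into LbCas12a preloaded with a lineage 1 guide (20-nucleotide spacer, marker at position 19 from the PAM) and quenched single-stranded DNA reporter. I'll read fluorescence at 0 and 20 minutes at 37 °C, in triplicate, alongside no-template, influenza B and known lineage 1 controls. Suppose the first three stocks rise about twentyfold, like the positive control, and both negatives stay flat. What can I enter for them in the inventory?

I can enter all three as "influenza A matrix positive, lineage undetermined."

The flat negatives argue against reagent contamination or activation by unrelated amplification products. Abundant DNA alone does not switch on Cas12a, which needs substantial pairing with its guide. However, the lineage 2 amplicon supplies that pairing, with the same PAM and 19 of 20 matching bases. Cas12a is most sensitive to mismatches in the seed, roughly the first six bases beside the PAM, and usually tolerates one at position 19. Forty minutes of RPA from 100 PFU should also provide ample target, so either lineage could give a twentyfold rise by 20 minutes. None of my controls tests this distinction.

To assign these stocks, I'll sequence across the marker. For a routine Cas12a assay, I'll redesign the guide to put the marker in the seed, introducing a PAM through a primer if necessary, and make a counterpart for lineage 2. Both guides must separate known stocks of each lineage in kinetic reads before I use them for the inventory.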